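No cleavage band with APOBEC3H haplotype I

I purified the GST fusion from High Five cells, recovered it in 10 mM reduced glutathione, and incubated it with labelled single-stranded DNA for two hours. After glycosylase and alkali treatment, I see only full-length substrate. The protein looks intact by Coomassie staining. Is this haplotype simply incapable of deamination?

Best answer: With this insect-cell fusion, a blank lane can come from protein that was active until you eluted it. Your result therefore leaves the question open. Start again from cells, stop after washing the resin, and make a 50% slurry in assay buffer. Right away, mix 18 µL with 2 µL of 1 µM substrate and keep it suspended at 37°C for two hours. Process the supernatant as before, with E56A mutant beads as your negative control. Avoid leaving the resin in the fridge, where its activity also fades.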